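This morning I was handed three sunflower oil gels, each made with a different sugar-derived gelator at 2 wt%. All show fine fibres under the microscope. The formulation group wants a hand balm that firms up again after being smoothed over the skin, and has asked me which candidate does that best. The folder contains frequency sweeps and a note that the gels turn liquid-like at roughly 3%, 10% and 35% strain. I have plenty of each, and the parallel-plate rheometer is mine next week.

Recovery figures come from oscillating a gel gently, straining it until it flows, and watching G′ return. The answer therefore depends on the breaking strain I pick. My first thought is 100%, which clears all three crossovers. But G″ exceeding G′ only tells me that the sample flows. Many fibres probably survive and reconnect, so a gel could heal almost fully there and barely at all after several hundred percent. Smoothing on a balm goes far beyond 100%, so I need to reach about 700%.

I'll begin with amplitude sweeps at 1 Hz from 0.01% to 1000% and pick one probe strain that is linear for all three, perhaps 0.05%.

Then I'll reload, wait for a steady baseline, G′₀, and apply 100% for 3 minutes followed by 30 minutes of probing. I'll repeat that at 200%, 300% and onward to 700%. Each recovery is 100 × recovered G′ / G′₀. If I divided by the previous step, a steady decline would look harmless.

By the top of that staircase, the sample will carry damage from every earlier step. So I also need fresh loadings at 100%, at 700%, and wherever recovery dropped to about half. Each gets three or four cycles of 10 minutes breaking and 50 minutes resting, with the same probe strain. If G′ is still climbing, I'll extend the rest for every run.

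Oily samples could slip, split at the rim or escape the gap. I'll watch the edge and repeat any poor result on roughened plates.

My report will give mild and severe recovery under matched conditions, with strains and times, and the severe figure will drive my recommendation. The 35% crossover earns that gel no credit for healing. The evidence behind 700% is thin, so I'll treat it as a starting ceiling and let my own staircases show where each gel fails.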